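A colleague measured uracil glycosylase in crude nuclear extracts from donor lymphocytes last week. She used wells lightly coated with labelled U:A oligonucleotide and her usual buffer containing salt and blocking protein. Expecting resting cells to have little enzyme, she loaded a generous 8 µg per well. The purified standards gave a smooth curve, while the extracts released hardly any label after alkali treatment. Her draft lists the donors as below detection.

These readings do not establish that the cells lack activity. Without other DNA to occupy them, extract proteins probably mask the substrate, and inhibition can set in at around 0.5 µg per well. That figure is only a guide, but her load is far beyond it, and purified standards would be unaffected. She should rerun samples and standards with 1 µg/ml herring sperm DNA as competitor, diluting each extract downward from 8 µg. She should then report values only from the range where activity is proportional to protein.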